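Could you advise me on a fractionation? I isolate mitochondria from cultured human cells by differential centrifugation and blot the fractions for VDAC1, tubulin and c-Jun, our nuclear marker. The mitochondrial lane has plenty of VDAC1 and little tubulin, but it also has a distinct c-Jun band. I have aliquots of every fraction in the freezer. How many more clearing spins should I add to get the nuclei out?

Add none until you have probed those aliquots for histone H3. In some human cells, c-Jun and its relative Jun-D reside in mitochondria as well as nuclei, so your band cannot establish contamination. If the protein belongs there, more spins will cost you material and leave the band behind. H3 is a structural part of nuclear chromatin and reports the carryover you care about.

Load the same amount of nuclear, cytosolic and mitochondrial protein, about 15–20 µg. Because H3 is only about 17 kDa, keep the dye front on the gel and transfer to a 0.2 µm membrane. Make sure the nuclear lane gives a strong signal before you trust a blank elsewhere.

Your VDAC1 and tubulin results are already satisfactory, so accept the preparation if a long exposure shows little or no H3 in the mitochondrial lane, whatever c-Jun does. If H3 is obvious, repeat the low-speed spin or homogenize more gently next time. These markers leave endoplasmic reticulum and other co-pelleting organelles untested.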